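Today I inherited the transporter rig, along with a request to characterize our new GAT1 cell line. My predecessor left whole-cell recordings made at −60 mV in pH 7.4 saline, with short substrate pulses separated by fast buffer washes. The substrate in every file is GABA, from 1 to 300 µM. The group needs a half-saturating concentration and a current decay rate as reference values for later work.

Before fitting, I should ask whether the substrate can get through the membrane unaided. At the serotonin transporter, lipophilic amines slip in as neutral bases and return during the wash, making release look slow. For those I would begin at pH 5.5 and end each pulse in saturating blocker to stop rebinding.

GABA, however, is a very polar zwitterion at this pH. It will not form that freely diffusing reservoir, so the existing files will do.

I will subtract baselines, measure the plateaus and scale each cell to its own 300 µM response. Fitting I = Imax·C/(Km + C) gives me the half-saturating concentration. Next I will fit an exponential to washout from a nearly saturating pulse, making sure that perfusion is fast enough to resolve it. I will call the result a current decay rate and list both solutions with it.

Labs do not all agree about the leak-back effect, so I will glance at the raw sweeps for rebounds as I go. Then I can send the numbers around.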